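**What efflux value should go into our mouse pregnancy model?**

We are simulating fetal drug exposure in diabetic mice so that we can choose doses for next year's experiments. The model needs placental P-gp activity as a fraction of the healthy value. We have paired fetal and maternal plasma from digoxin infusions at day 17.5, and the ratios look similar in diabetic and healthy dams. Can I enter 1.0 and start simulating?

A fetal-to-maternal ratio reflects every route a drug can take across the placenta. Mice have two syncytiotrophoblast layers, with P-gp on the apical membrane of the one nearer the fetus. Connexin26 channels join the two cytoplasms, and a narrow compound with low membrane permeability can apparently travel through them and avoid the pump. Digoxin fits that description, however well it performs in monolayers. Halving P-gp should raise its ratio by less than a fifth, so entering 1.0 could make your model underpredict exposure to other substrates.

Obtain the parameter this way.

1. Switch to paclitaxel, which is bulky and lipophilic. This matters most, because the same halving should raise its ratio by about three quarters.
2. Start at about 3 µg/h subcutaneously for 48 hours, verify a plateau, and collect both plasmas on day 17.5. Aim to quantify 0.2 ng/mL, since fetal levels will be only a few percent of maternal levels.
3. Determine unbound fractions (fu) by equilibrium dialysis in both groups, as diabetes might alter binding. Multiply each total ratio by fetal fu/maternal fu.
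4. Include P-gp knockouts to obtain R, the knockout ratio divided by the wild-type ratio. Use steady-state plasma, because bolus data reflect transfer rate and whole fetuses contain their own P-gp.
5. Divide the diabetic unbound ratio by the healthy one to get F. Since F = R/[1 + a(R − 1)], your remaining activity is a = (R/F − 1)/(R − 1).
6. Quantify labyrinth MDR1A and MDR1B to support the attribution. An unbound ratio below one is insufficient, since that occurs even without P-gp.

The bypass has not been confirmed by blocking the channels, so let your knockouts establish the probe's sensitivity. Keep the estimate out of human models, as human placenta has a single syncytial layer.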